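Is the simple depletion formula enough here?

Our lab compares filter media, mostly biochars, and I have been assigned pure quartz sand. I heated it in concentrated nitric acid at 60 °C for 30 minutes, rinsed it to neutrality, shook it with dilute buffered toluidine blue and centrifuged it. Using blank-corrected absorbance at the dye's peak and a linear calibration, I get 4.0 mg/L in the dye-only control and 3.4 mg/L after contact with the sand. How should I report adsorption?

Best answer: Absorbance at one wavelength tracks concentration as long as the dissolved dye keeps its spectrum. That can fail with nitric-oxidized biochar, which may release carbon-rich fragments that seem to bind dye and red-shift it by about 35 nm, beyond the help of a blank.

Your solid is pure quartz, so there is no carbon framework for the acid to break into such fragments. Go ahead with the usual calculation: 100 × (4.0 − 3.4)/4.0 = 15% adsorbed. State the starting concentration, sand dose, pH and contact time alongside it.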